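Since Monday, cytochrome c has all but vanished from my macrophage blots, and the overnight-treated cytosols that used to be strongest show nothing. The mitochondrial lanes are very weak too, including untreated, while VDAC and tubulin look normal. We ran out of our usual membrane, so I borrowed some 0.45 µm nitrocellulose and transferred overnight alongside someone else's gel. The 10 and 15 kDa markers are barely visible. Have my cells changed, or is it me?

It's almost certainly the transfer, and your cells are probably fine. Cytochrome c is only about 12 kDa and readily passes through 0.45 µm nitrocellulose overnight, while VDAC and tubulin are large enough to be retained. Your faint 10 and 15 kDa markers point the same way, and a change in the cells couldn't affect the ladder. The cytosolic bands vanished first because they had less signal to spare.

Rerun your leftover samples on a 15% or 4 to 20% gel, stopping before the dye front runs off. Use 0.2 µm membrane, ideally PVDF wetted in methanol, although 0.2 µm nitrocellulose also works. Transfer in cold Tris-glycine buffer with 20% methanol and no SDS, at 100 V for 45 to 60 minutes. Check what was in the shared tank, since buffer made for large proteins often has added SDS and less methanol, both of which reduce retention of small ones. Letting the membrane dry before blocking also helps, but remember to rewet PVDF in methanol.

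Include a sample that worked before Monday, put a second membrane behind the first, and stain both with Ponceau before blocking. Small markers on the second sheet mean protein is still passing through, so shorten the transfer. If you're stuck with 0.45 µm for now, try 30 minutes at 100 V, treating the result as qualitative.

If the small markers come back but cytochrome c stays missing, even in the old sample, make up fresh primary antibody and check the secondary if it differs from the one for your controls. Only if the old sample works and the new ones don't would I look at the fractionation buffer or the cells.

Don't quantify this week's blots or bother reprobing them, because the protein is gone and the normal loading controls can't correct for that. Your frozen fractions should still be good, so you probably won't need to repeat the treatments.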